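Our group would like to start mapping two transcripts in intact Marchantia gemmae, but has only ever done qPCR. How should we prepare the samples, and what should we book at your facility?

I'd use whole-mount HCR RNA-FISH, which detects both transcripts together. Order about 20 probe pairs per gene with different amplifiers, choosing Alexa 488 and 546 to avoid chlorophyll fluorescence.

Fix 20 to 30 gemmae per condition in 4% formaldehyde for about an hour, with vacuum infiltration. Remove pigment through ethanol and methanol, rehydrate, and pilot a few brief cell wall digestion times. Hybridise overnight at 37°C, then amplify overnight at room temperature. Include an abundant transcript and a no-probe control, and use mesh baskets to avoid losing gemmae.

Book a planning chat, confocal training and an assisted three-hour session with 20x and 40x objectives, allowing three to four days for preparation. If probes won't penetrate, ask about sectioning.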